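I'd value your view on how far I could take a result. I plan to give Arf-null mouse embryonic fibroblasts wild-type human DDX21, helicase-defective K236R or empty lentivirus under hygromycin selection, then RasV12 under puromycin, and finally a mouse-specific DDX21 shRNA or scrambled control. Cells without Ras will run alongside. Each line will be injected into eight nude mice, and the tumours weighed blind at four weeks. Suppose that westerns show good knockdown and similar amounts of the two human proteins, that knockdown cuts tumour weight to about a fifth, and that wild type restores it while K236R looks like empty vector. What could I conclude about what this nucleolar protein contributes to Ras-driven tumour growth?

Let's follow what each step does to the cells. Viruses, two antibiotics and extra passages can all alter growth, but our empty-vector and scrambled lines share that history. The hairpin could hit other transcripts, yet restoration by human DDX21 makes that a poor explanation for the fivefold drop. The westerns tell us that the hairpin arrived and that the mutant is not simply missing.

Now we ask what else K236R might do. If it kept the protein out of nucleoli, failure to rescue would say little about catalysis. To look like empty vector at normal abundance, though, it would have to be largely excluded. This is a conservative change in the ATP-binding Walker A motif, and it leaves intact the separate C-terminal RNA-binding region that is important for nucleolar targeting. Altered exchange on RNA is plausible, but wholesale exclusion is unlikely. Staining for the human protein alongside fibrillarin would confirm this cheaply, and I would expect both versions to be nucleolar.

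Then we consider what the knockdown does apart from opposing Ras. DDX21 helps make ribosomes, which any dividing cell needs. Our cells without Ras will probably form few or no tumours whatever their DDX21 status, so in mice they establish that the tumours depend on Ras, but cannot show that Ras creates a special need for DDX21. That limits the wording without undermining the rescue.

We can therefore conclude that DDX21 is needed for efficient growth of these Ras-transformed, Arf-null fibroblasts as tumours, and that this very probably requires its ATP-dependent helicase activity, since the protein's presence alone is insufficient. To name ribosome production as the route, we would measure rRNA synthesis and processing in the same lines. To claim a Ras-selective dependence, we would compare their growth in culture with and without Ras.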